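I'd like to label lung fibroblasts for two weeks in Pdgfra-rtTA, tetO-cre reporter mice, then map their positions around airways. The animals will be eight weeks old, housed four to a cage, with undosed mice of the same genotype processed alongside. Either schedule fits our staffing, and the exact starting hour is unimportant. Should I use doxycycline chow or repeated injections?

Most people would first worry about drug-independent Cre activity, but your undosed animals will reveal that background.

The other question is whether the delivery route reaches its targets, because cells that are missed vanish from a map. In developing cortex, for example, small tracer injections skip the earliest-born neurons, which then get misclassified. Chow can cause a comparable gap in newborn mice, which reportedly label poorly unless injected, probably because they receive only what passes into their mother's milk.

That explanation requires a nursing mother between the food and the animal. At eight weeks, your mice are long weaned and eat the pellets themselves, so that step is absent.

Use the chow, which provides continuing exposure and spares the mice repeated handling. Replace their ordinary food with a standard 625 mg/kg doxycycline diet for the two weeks, and collect as planned, with no starting injection.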